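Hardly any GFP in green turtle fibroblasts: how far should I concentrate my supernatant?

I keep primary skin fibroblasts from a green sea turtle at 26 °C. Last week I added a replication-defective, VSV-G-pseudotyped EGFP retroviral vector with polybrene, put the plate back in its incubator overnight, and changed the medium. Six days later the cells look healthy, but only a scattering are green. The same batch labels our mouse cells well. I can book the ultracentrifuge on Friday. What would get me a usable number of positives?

Your plate went back into the 26 °C incubator with the vector on it. That suits the turtle cells, but the vector derives from a mammalian virus and delivers poorly in the cool, possibly because enzymes such as integrase need warmth. That explanation is untested. Sea turtle fibroblasts can tolerate a night at 37 °C, so try that before concentrating anything or adding polybrene.

Work at biosafety level 2:

1. Grow the cells at 26 °C to about 40% confluence in six-well plates.
2. Give each well 2 mL of equal parts filtered supernatant and complete medium, with 4–8 µg/mL polybrene. These are ordinary starting amounts.
3. **Incubate at 37 °C in humidified 5% CO₂ for 12–20 hours.** Sixteen is convenient. This is the change that matters most.
4. Swap the inoculum for 2 mL of fresh medium and move the plate back to 26 °C. Do not keep growing the cells warm.
5. Count green cells at about day three and again at days five to seven, because they divide slowly.

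Something like a third positive is a reasonable hope. The evidence is thin and may not carry across species exactly, so make your first attempt a pilot. Infect replicate wells at 26, 30 and 37 °C with the same batch, dose and exposure time. At each temperature, include vector-free wells with and without polybrene. Damage in warmed wells with plain medium points to heat, while extra damage with polybrene points to the reagent.

Pick whichever condition leaves the most living green cells that go on to divide. If 37 °C hurts them, shorten the exposure or settle for 30 °C. Before relying on the labelled culture, compare its morphology and karyotype with those of the parental cells.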